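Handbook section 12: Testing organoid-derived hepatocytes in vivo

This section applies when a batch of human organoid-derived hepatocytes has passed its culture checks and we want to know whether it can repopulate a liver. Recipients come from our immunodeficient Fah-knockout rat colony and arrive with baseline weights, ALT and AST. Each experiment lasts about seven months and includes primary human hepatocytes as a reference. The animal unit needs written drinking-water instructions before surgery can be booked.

Give the unit a calendar of NTBC changes. Do not ask staff to wait for weight loss, as they would with mice. A rat's weight is an unreliable guide to its liver injury, and full withdrawal typically kills in about ten days.

1. **Calibrate the dose in small untransplanted groups.** Margins are narrow, so each new colony needs a concentration that injures substantially yet extends survival. Expect little injury at 0.5 mg/L and no useful protection at 0.05 mg/L.
2. **Calibrate the duration.** Take the longest phase that survival, enzymes and fibrosis show to be repeatable. Seven days gives more injury than five, while nine can cost half the animals.
3. **Stain for Ki67.** Cycling should label about 3% of host hepatocytes, and retrorsine should suppress that. This confirms a growth stimulus that the graft can exploit.
4. **Hold recipients on 5 mg/L NTBC.** This protects the liver until conditioning.
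5. **On day −14, inject retrorsine at 30 mg/kg intraperitoneally.** It stops host hepatocytes from competing.
6. **On day −7, start 7 days at 0.2 mg/L, then 4 days at 5 mg/L.** The recovery days are essential, because the low dose alone is typically fatal in about three weeks.
7. **On day 0, deliver 2.5 million cells by the portal vein.** This carries them directly into the liver.
8. **Repeat the 11-day cycle to the end.** Weight loss or illness can justify early rescue or euthanasia. Good condition never justifies delaying rescue, because it can hide severe injury.
9. **Measure serum human albumin, then the human-marker-positive fraction of whole sections from three lobes.** Some grafts stall, and even good primary grafts reach only about a third of the liver by seven months.

Support for this regimen is limited, and the effect of timing alone is unknown. Organoid-derived cells may engraft differently, so pilot them beside the reference cells.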